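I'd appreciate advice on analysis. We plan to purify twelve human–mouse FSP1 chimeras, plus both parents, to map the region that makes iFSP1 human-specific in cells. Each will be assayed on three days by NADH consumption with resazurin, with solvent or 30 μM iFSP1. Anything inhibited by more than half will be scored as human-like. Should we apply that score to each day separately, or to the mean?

Either way, your score presumes that the two parents fall on opposite sides of the line, and you have taken that from their behaviour in cells. Once enzymes are purified, an apparently absolute preference may prove to be a matter of degree. Enough inhibitor then pushes both into the same category.

Your dose is enough. Purified mouse FSP1 is inhibited by iFSP1 in this assay, with an IC50 of about 13 μM, versus 0.33 μM for human. The explanation is still unknown. You would expect about 70% inhibition of the mouse parent and 99% of the human, so both would score as human-like. Most chimeras probably would as well, and you might decide that none of the swapped regions matters.

Start with curves for both parents, from about 0.01 to 100 μM where soluble, keeping the substrates fixed. Screen the chimeras near the geometric mean of the parental IC50 values, about 2 μM, which should leave roughly 86% of mouse and 14% of human activity. Put both parents on every plate, and define the categories from their ranges across days. Then average each chimera's three solvent-normalised values, keeping the percentage alongside the category, and fully titrate any that falls between the parents.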